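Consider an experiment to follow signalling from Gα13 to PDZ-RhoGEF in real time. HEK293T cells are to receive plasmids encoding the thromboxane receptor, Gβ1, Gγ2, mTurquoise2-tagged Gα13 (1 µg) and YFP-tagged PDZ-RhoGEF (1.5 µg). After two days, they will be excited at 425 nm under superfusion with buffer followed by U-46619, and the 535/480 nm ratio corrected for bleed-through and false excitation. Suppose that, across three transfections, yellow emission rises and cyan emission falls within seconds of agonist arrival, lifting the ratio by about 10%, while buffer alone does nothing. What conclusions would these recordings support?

Let's look at the two channels before the ratio. Yellow rises while cyan falls, which is what we expect when energy transfer increases. Could stimulation produce that optically? Thromboxane signalling can change cell shape, but movement and focus shifts usually push both channels in the same direction and largely cancel in the ratio. A pH or chloride change would mainly affect YFP, without a reciprocal fall in the comparatively insensitive mTurquoise2. Bleaching wouldn't start abruptly with agonist, and the flat buffer trace argues against a flow artefact. None is a good explanation for a reciprocal 10% change within seconds.

Could two overexpressed proteins simply be bumping into each other? Constant crowding contributes to the baseline, so we would need agonist to bring substantially more acceptor within roughly 10 nm of the donor. Recruitment to the membrane could add some bystander transfer, but the most obvious cause of that recruitment is active Gα13 binding the RGS-homology domain of PDZ-RhoGEF, an established interaction. A wholly nonspecific explanation needs a separate, equally fast process while that binding contributes little, which is unlikely. A binding-deficient RhoGEF would let us measure any such contribution if we needed to.

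So we can conclude that U-46619 stimulation rapidly increases FRET between Gα13 and PDZ-RhoGEF in living cells, supporting receptor-driven association within seconds, and that this pair works as a real-time reporter of that step. The timing includes solution exchange, receptor activation and nucleotide exchange. The 10% is a signal amplitude and doesn't give us the fraction bound, and downstream RhoA activation would need its own readout.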